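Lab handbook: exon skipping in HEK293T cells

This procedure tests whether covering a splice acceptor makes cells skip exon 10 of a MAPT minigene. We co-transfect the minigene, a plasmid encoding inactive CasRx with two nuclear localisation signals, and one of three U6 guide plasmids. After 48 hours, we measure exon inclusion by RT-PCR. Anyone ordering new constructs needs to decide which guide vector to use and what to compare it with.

1. Keep the U6 vector, because splicing happens in the nucleus, where U6 guides mostly stay. That retention becomes a problem when Cas13 must work in the cytoplasm, for example to block translation. Those jobs call for a modified U1 cassette, whose guides are capped and exported.
2. Keep the nuclear localisation signals on CasRx, so that protein, guide and pre-mRNA share a compartment.
3. Compare exon inclusion with that from a non-targeting U6 guide, since transfection and CasRx expression could themselves alter splicing.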